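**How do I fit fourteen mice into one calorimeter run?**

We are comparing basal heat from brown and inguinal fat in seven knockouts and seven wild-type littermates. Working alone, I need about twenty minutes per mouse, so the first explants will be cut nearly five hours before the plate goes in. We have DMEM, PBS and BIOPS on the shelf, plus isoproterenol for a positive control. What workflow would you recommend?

Use the DMEM, and keep it at 37 °C. It should be high-glucose medium with stabilized glutamine, HEPES and 1% bovine serum albumin. Drop each piece in as you cut it, alternate the genotypes, take the same inguinal region every time, and load within six hours. Both depots should then give about as much basal heat as fresh tissue.

Skip the ice bucket, since it lowers the very signal you want. BIOPS will not rescue you: expect brown fat stored cold in it to lose around half its basal heat, even after moving to DMEM and equilibrating for 45 minutes. Your positive control would miss this. Chilled brown fat still reaches about its usual output with isoproterenol, so its fold response actually looks better.

Support for warm holding rests on few samples, so check it in your hands. Load your earliest explants alongside ones of the same genotype cut just before loading. For each depot, calculate held divided by fresh basal heat per gram after blank subtraction, and report the confidence interval.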